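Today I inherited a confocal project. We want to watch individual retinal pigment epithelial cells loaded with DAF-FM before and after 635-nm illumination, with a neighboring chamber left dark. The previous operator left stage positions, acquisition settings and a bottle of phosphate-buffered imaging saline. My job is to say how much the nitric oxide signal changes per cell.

Better imaging cannot recover a response that unfed cells never make. Light may raise the signal with pyruvate, do nothing without fuel, and depress it with succinate. I will therefore supplement that saline with 8 mM sodium pyruvate. Because the evidence covers only one line, wavelength and probe, I will also try plain saline and any proposed alternative, each with an identically imaged sham. I will record raw intensity and 100 × (exposed − sham)/sham separately for each. Dim, unresponsive cells will send me to the bottle before the laser settings.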